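Dear student,

A method that recognises sequences seldom treats every member of a mixture alike, and what it neglects leaves no obvious hole. In reptile blood surveys, one primer pair designed for the parasite Hepatozoon prefers certain relatives when they share a host. The sequence trace comes out clean, showing only the relative, so Hepatozoon is undercounted. Success on a lone target says little about performance in company.

That brings me to your project.

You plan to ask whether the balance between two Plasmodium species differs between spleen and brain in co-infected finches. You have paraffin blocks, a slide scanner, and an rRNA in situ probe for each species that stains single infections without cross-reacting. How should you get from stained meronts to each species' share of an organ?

Your probes do the recognising, as those primers do, and a crisp slide can reassure as falsely as a clean trace. If one misses meronts in the brain, you could credit the other species with a preference for that organ. Such probes can indeed pass your controls and still undercount mixed infections. Yours work on separate sections, however, so no product is outcompeting another. Folded rRNA may hinder binding, but that is untested.

The loss is erratic, so cut four consecutive sections from every block. Use the first species probe, a genus probe, the second species probe, and haematoxylin and eosin. Count meronts per unit area in matching regions, omitting blood stages, and repeat some genus sections to learn the ordinary scatter. Where the species densities add up to the genus density, use their sum as the denominator. Where they clearly fall below it, give each as a fraction of the genus density and leave the rest of that organ's meronts unassigned.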